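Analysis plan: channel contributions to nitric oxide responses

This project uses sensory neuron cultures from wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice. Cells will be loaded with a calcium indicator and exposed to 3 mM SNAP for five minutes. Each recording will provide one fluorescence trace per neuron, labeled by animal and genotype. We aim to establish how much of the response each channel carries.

A knockout trace reflects both the missing channel and any change in the channel left behind. TRPV1 may help maintain TRPA1, and its deletion can almost eliminate TRPA1 responses to SNAP that acute blockade largely spares. Subtracting knockout from wildtype rates would then credit TRPV1 with its partner's signal. Our primary comparison will therefore be deletion against blockade.

1. We will set the response threshold at the first minimum after the background peak in the fold-change histogram. Fast and slow onsets will be divided near one minute, subject to our observed latencies.

2. We will assign components in wildtype cells, applying 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1 from three minutes before SNAP.

3. We will pilot every genotype, recording amplitude and responder fraction, since counts can conceal weakened responses. Obtaining k responders at pilot rate p requires about k/p cells. We will not enlarge a group merely to collect events occurring at the double knockout rate.

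4. If deletion removes a component that survives effective BCTC treatment and is blocked by AP-18, we will suspect impaired TRPA1. Responses to high-dose mustard oil will not overrule this, because they can persist despite reduced sensitivity.

5. We will attempt rescue with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes, activating PKA and PLC. Each genotype will have treated and untreated coverslips.

6. We will attribute restored slow responses to TRPA1 only if treated double knockouts stay at background, roughly one cell in a hundred, while responding to ATP.

The collapse has limited support, its mechanism is unproven, and findings vary between labs, so our pilot must establish whether it occurs here. We will not extend it to other agonists, since lidocaine and hemin still activate many neurons lacking TRPV1.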